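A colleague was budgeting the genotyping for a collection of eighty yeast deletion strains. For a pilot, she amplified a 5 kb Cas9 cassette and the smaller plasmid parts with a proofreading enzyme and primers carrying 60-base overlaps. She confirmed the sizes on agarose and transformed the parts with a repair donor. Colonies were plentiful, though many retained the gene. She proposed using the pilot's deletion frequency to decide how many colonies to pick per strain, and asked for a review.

The budget should wait, because that frequency may reflect a fixable defect in the long fragment. Agarose cannot distinguish a complete cassette from one lacking a terminal overlap. Cells that close the plasmid without it still survive selection, so she could be paying to screen colonies that never had Cas9.

She should first use each purified part, diluted, as template for primers about 20 nucleotides long that sit at its very ends. The original primers would hide the problem by supplying the overlaps again. She needs a no-template reaction and ideally a correctly assembled plasmid to show that the primers work.

Any part that fails a working test should be amplified afresh from its source with a different polymerase and checked again. PrimeSTAR GXL is a sensible candidate, since usable ends can matter more than a lower error rate.

This diagnosis has only limited support, but she can check it by amplifying across every plasmid junction in her undeleted colonies. She should then repeat the pilot with passing parts and budget from that frequency, allowing for residual background and differences between loci.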